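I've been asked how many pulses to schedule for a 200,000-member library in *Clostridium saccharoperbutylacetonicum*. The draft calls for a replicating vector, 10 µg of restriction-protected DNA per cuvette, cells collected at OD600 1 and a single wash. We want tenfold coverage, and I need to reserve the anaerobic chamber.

The pulse count depends on efficiency, and the draft takes that from one fairly late point in growth. A culture's ability to take up DNA can shift as it ages. If it falls here, I could schedule dozens of needless pulses to reach two million transformants.

*C. acetobutylicum* can yield far more with a protocol that harvests at OD600 0.2–0.25 and washes twice, possibly because young cells are more receptive. Labs disagree even about that species, so I can't assume it for ours.

I'll reserve a pilot day first. I'll compare OD600 0.2–0.25, 0.5 and 1, growing five times more culture for the earliest harvest than for the latest. All will get two cold anaerobic washes, the same final cell concentration and the same recovery time. Then I'll divide two million by the best yield per pulse and book accordingly.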